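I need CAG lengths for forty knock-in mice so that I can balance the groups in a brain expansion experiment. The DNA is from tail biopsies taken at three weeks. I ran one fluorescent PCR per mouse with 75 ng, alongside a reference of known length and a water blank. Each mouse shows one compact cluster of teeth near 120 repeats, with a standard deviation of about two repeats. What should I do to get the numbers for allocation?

Use the traces you have, and take the tallest tooth in each cluster as that mouse's inherited length. Convert its fragment size to repeats using your reference, since long CAG products do not migrate quite like the size ladder.

Several independent PCRs per animal become necessary when you want to locate and measure local peaks within a broad, somatically expanded distribution. Each of those peaks may rest on few amplified molecules and can change from tube to tube. Your DNA comes from young tails and gives one narrow cluster, so nearly all the templates have about the same length. Whichever ones amplify, the answer will be much the same. The neighboring teeth are ordinary stutter, and their spread is what is expected at 120 units.

Confirm that the blank is clean, the ladder was called correctly and the signal is not saturated. Rerun only samples that fail routine checks. If two adjacent teeth are equally tall, apply one consistent rule, because a single repeat will hardly affect the balance. Then rank the mice by length and randomize to groups within consecutive blocks.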